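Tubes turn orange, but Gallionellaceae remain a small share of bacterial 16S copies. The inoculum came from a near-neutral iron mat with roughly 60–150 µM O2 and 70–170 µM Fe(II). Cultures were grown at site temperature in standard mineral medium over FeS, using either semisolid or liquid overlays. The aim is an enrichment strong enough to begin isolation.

The likely cause is unsuitable chemistry where cells accumulate. Semisolid bands receive too little O2 and Fe(II), while liquid lets oxide-laden cells settle onto virtually oxygen-free FeS. To correct this, cast a 0.5% agarose base and set the FeS plug to one side at about 45°, keeping part of the base uncovered as a shelf. Use agarose-free medium matched to the site's major ions, and start with an air headspace. Check shelf O2 and Fe(II) against field values in uninoculated tubes, changing plug size or liquid depth if needed. Harvest from the shelf.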